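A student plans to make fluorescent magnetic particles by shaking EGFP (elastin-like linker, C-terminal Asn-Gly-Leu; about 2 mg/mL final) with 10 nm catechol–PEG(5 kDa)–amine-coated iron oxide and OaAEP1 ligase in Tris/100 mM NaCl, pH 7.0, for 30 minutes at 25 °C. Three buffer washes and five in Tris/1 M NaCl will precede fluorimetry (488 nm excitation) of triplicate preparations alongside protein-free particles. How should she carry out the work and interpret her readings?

Let's follow one EGFP molecule. For 30 minutes at pH 7 and 25 °C, it stays folded and fluorescent. OaAEP1 cuts after its asparagine, releases Gly-Leu and can pass it to a PEG amine. Water competes, but hindered Tris is a poor nucleophile, and we need only partial coupling.

Could our molecule simply stick? It is negatively charged and the amines are positive, but PEG shields the oxide, and five washes in 1 M salt should release most electrostatically held protein. Salt can make elastin-like sequences aggregate, though a linker on soluble EGFP, diluted by three earlier washes, is unlikely to do so. Retention rivalling ligation therefore seems unlikely, and a ligase-free preparation would measure it.

During washing, our tethered molecule remains fluorescent, but its 10 nm carrier moves slowly towards a magnet. We should check recovery, using a high-gradient column if needed. In the cuvette, iron oxide absorbs some of its light, so we match iron concentrations and keep samples dilute.

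She can proceed, returning the particles to low-salt buffer and reading emission near 510 nm. We expect fluorescence clearly above protein-free particles, indicating retained, folded EGFP, most likely ligated. The excess over the ligase-free sample supports enzymatic attachment, and estimating loading requires EGFP standards containing the same amount of particles.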